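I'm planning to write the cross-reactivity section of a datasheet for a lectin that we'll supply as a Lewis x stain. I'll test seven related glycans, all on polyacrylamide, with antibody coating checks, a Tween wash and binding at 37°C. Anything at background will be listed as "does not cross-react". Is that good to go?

Best answer: Not yet. You would be making a promise about intact material from tests on pared-down pieces. Adjacent structure can stabilise a contact, so pieces may score lower than the real thing. Immunologists meet this when they shorten a peptide: its recognised core survives, but T cells respond less, possibly because the lost flank helped secure it for display.

Your epitopes are the cores, with a polymer in place of their usual flanks. A cross-reaction could stay hidden, and users would then read that staining as Lewis x. The evidence doesn't tell us how common such misses are.

A glycan can look negative on polyacrylamide yet bind on albumin, and an antibody reaching it doesn't mean that your lectin can. Get all seven on both carriers, include the unconjugated carriers, and titrate at 4°C and 37°C. Then try cells expressing the relevant glycosyltransferases, with empty-vector controls. If either carrier gives specific, repeatable binding, list the cross-reaction with its carrier and temperature. If only the cells react, mark it unresolved.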